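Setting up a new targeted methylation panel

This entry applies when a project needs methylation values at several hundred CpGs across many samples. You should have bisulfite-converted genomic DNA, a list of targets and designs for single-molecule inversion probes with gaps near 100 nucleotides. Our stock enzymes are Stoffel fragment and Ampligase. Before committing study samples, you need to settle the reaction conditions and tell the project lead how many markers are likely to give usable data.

The key settings are low dNTPs and a long, cool fill. Do not choose dNTPs from polymerase Km, because faster synthesis need not favor correct circles over empty and chimeric products.

1. Choose arms near 28 nucleotides, low in GC and CpGs. Swap out CpG-dense targets where you can, as they capture poorly.
2. Combine 100 ng of DNA with 25 pM of each probe. With 10 ng, expect most targets to lack coverage.
3. Denature, then let the arms anneal for one hour at 54 °C and one hour at 50 °C.
4. Bring to 25 µL with preheated mix, giving **50 nM dNTPs**, 5 U Stoffel fragment, 1.25 U Ampligase, 0.5× Ampligase buffer, 1 mM NAD+ and 375 mM betaine. The enzymes and additives have not been optimized. Higher dNTPs can nearly eliminate inserts, and even 5 nM supplies about fifty times a typical panel's demand (genome copies × targets × gap length).
5. Hold at **50 °C for 16 hours**. A two-hour fill can cost over half the insert fraction, and 60 °C can cost most of it.
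6. Pilot the complete pool at 5, 50 and 500 nM, at both 50 and 53 °C. This check matters because supporting data are sparse, other labs have had mixed outcomes, and warmer fills may favor less dNTP. Repeat it for different enzymes, gap lengths or unconverted DNA.
7. Amplify and sequence every condition, since empty circles inflate library concentration. Label reads as insert-containing, empty (fewer than five bases between arms) or unrelated, and look for mismatched arm pairs.
8. Shortlist conditions with high insert fractions, then take the one with the widest target coverage.
9. Deduplicate by molecular identifier to remove PCR copies, and verify methylation with a separate assay.
10. Warn the lead that roughly half of an unbalanced panel may miss 20 reads, and some probes may never work. If every marker is essential or DNA is scarce, consider multiplex amplicons.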